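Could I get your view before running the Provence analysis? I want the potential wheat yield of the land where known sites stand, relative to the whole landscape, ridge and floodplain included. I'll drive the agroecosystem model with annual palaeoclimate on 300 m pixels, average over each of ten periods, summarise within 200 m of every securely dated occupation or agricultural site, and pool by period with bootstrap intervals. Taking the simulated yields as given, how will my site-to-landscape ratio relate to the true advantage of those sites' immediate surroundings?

I first ask what differs between the numerator and denominator besides location. Both come from the same model, climate, grid and periods, and the yields are taken as given. Including ridges and floodplain is appropriate, because the whole landscape is the comparison you want.

I do wonder about the radius. A 200 m circle covers about 12.6 hectares against 9 for a pixel, so each site is represented by its own pixel and parts of its neighbours. For the exact radius to matter, yields would have to change sharply and in a consistent direction just beyond it at many sites. That could happen at hilltop settlements farming the plain below, but their immediate surroundings really are the hilltop. Elsewhere, neighbouring pixels tend to resemble each other, and small positional errors should mostly add scatter, with slight dilution of the contrast.

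I also consider that burial and uneven survey make known sites an imperfect sample of all former settlements. That could matter for a claim about ancient preferences in general, but it cannot bias a description of the land where known sites stand.

I therefore expect your ratio to track the true advantage of those immediate surroundings well, at the resolution of the grid. A value of 1.2 means about 20% more potential yield than the landscape in that period. Go ahead, using the same summary statistic on both sides and weighting pixels by their overlap with each circle.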